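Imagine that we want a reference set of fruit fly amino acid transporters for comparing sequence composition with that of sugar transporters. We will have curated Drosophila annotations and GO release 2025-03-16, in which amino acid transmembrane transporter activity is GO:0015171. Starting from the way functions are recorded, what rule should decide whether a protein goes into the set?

Membership comes from two separate kinds of statement. A curator attaches a protein to a term, with an evidence code, and the ontology declares that term to be a kind of another.

Let A(p) be the direct, curated annotations of protein p. Let D(t) contain term t and all its is_a descendants. The ordinary rule admits p whenever A(p) shares a term with D(GO:0015171).

That inference needs both a correct annotation and a correct chain of links. Evidence filtering changes A(p) and leaves D untouched, so it cannot repair a bad link.

This release contains one. It puts GO:0004970, the glutamate-gated ion channels, inside D(GO:0015171), although these channels pass inorganic ions when glutamate binds. The repair must therefore act on the terms:

Allowed terms = D(GO:0015171) minus D(GO:0004970).

We subtract the whole subtree because an annotation to a child would otherwise still match. We also read each contributing definition and subtract any other branch in which no amino acid crosses the membrane.

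Now admit p when A(p) shares a term with the allowed set. A protein supported only by the removed branch necessarily leaves, while one with independent, valid support stays. The annotations must be direct, since earlier propagation could have attached GO:0015171 itself to a channel.

The known false member is Arabidopsis AtGLR3.3, and it costs little classifier accuracy. How much flies are affected has to be checked. Apply both rules to the same annotations and confirm that known carriers survive. If channels disappear, keep the subtraction. If any remain, keep it and inspect the other admitting term's links and their annotations. If neither set has channels, these data do not need it.

Finally, tabulate families and domains and examine surprises, remembering that rarity does not prove error. Use the reviewed set for the composition comparison.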